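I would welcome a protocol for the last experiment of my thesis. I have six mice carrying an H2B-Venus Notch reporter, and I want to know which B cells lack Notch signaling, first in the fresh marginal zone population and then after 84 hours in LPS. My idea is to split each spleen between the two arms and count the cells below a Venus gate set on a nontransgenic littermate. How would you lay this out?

The most important change is to measure an endogenous Notch target alongside Venus. In these mice, about half of marginal zone B cells are dim despite high Hes1, so your gate alone would call many target-expressing cells negative. In LPS, cells further along plasma cell differentiation are more often dim even after the same number of divisions.

1. Stain the fresh portion and gate live marginal zone B cells as CD21-high, CD23-low. Keep your littermate control. Record the Venus-low percentage and the bright-peak median separately, since one average blends the two.

2. Fix in 2% paraformaldehyde for 10 minutes at room temperature, permeabilize in ice-cold 100% methanol for 10 minutes, and stain for Hes1 for 1 hour at room temperature. Choose surface fluorophores that tolerate methanol, and read Hes1 in both Venus fractions.

3. Deplete the other portion of CD43-positive cells and label the remaining B cells with a far-red division dye. You need the division count because H2B-Venus roughly halves at each division without new synthesis.

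4. Plate 5 × 10^5 cells per well in flat-bottom 96-well plates, in supplemented RPMI-1640 with 10% FCS and 50 µg/ml LPS.

5. At 84 hours, stain for CD138, B220 and viability. Within each dye peak, compare Venus-low percentages across CD138 levels. Expect more dim cells as CD138 rises. This displays the association with differentiation, though it does not correct the Venus reading.

6. Take a parallel well through the same surface stain and the Hes1 procedure. Make any comparison between mice at the same dye intensity and CD138 level.

In the thesis, describe dim, Hes1-high cells as expressing a Notch target, since other pathways also regulate Hes1 and it cannot prove ongoing signaling. Count only cells low for both Venus and Hes1 as showing no evidence of Notch activity.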